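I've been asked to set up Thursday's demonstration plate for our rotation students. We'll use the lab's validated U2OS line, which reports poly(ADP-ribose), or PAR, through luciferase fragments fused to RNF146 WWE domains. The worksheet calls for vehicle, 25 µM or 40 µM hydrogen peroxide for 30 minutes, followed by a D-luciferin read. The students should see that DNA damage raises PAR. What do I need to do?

The main job is to give the worksheet's doses for 30 minutes and compare each with vehicle. Peroxide becomes a misleading positive control in these cells above about 50 µM, where the sensor's luminescence is suppressed. A worksheet calling for several hundred micromolar could have made a good reporter look feeble. Ours calls for 25 and 40 µM, and both sit in the range of about 12.5–50 µM over which the signal climbs. That range applies to exactly this cell line, reporter and exposure time, so I have nothing to adjust.

On Wednesday I'll seed 10,000 cells per well in a 96-well plate, in DMEM with 10% heat-inactivated fetal bovine serum. After 24 hours, the students will treat their wells. When the half hour is up, they'll change to medium containing 150 µg/mL D-luciferin, wait four minutes and read the plate.

They can then divide treated by vehicle luminescence and interpret a rise as increased PAR. I'll print the worksheet as it stands and book the reader.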